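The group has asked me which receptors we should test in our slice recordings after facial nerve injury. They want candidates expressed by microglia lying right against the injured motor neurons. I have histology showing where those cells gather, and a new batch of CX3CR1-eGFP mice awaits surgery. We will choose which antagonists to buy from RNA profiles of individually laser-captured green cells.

Routine snap-freezing would leave eGFP dim, and misidentified cells could have us chasing neuronal receptors. Fixing would sacrifice RNA. Sucrose alone can keep bright cells identifiable after ethanol and xylene while sparing their transcripts.

My perfusion will therefore be 20 ml of phosphate-buffered saline followed by 20 ml of buffered 20% sucrose. After overnight refrigeration in 30% sucrose, the unfixed brains go into isopentane at −40 °C. Evidence is narrow, so I will pilot brainstem, seeking visible cells after drying and RNA integrity above 8. Before ordering antagonists, I will verify candidates by in situ hybridization.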